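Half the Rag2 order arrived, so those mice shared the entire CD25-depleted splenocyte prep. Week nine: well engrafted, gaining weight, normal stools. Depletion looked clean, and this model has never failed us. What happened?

My best bet is that the doubled dose protected them. Around 20 million depleted splenocytes cause colitis, but 40 million can prevent it, though your threshold may differ. Given enough conventional CD4 cells, B cells help some become Tregs, which restore regulation alongside the CD25-negative Foxp3+ cells that survive even clean depletion.

Take two or three mice for colon histology and Foxp3 staining of mesenteric nodes and colon.

- Plentiful Tregs and a normal colon fit the dose explanation, and waiting is unlikely to bring disease.
- Few Tregs and a normal colon suggest this shipment lacks permissive flora. Check Helicobacter status and give future hosts bedding from a susceptible colony.
- An inflamed colon means weight is lagging, so follow the rest to week twelve.

Next time, keep your usual dose per mouse, however many arrive. If that fails too, switch to 4 × 10^5 sorted CD4+CD25-negative CD45RB-high cells.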